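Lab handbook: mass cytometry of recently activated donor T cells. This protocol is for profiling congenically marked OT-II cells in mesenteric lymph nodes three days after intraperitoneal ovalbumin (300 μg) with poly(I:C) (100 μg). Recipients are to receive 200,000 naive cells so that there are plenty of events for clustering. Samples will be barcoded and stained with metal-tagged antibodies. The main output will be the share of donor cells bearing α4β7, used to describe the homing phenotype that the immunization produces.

Include a group given 5,000 OT-II cells in every day 3 run, and report how far the main group differs from it. Under this immunization, a 200,000-cell transfer raises the early α4β7+ fraction in mesenteric nodes relative to a 5,000-cell transfer. The difference is in the cells before they reach any instrument, so a profile from the large transfer alone partly describes your cell dose.

1. **Prepare both doses from one suspension and assign mice at random.** This leaves cell number as the only planned difference. Do not use 50,000 as the low dose, because it produces the early rise too.

2. **Immunize all recipients in one session with the same mixture.** The control must receive the same stimulus for the subtraction to mean anything.

3. **Collect mesenteric nodes from both groups on day 3.** Do not leave the small-transfer mice longer to gain cells. By day 5 the α4β7+ fractions are similar across doses, and the effect you need to measure has gone.

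4. **Process the groups together, with a separate barcode for each mouse.** Shared staining limits batch differences, and the barcodes preserve your replicates. Acquire as much of each low-dose sample as possible, since donor cells will be scarce and mass cytometry loses cells during acquisition.

5. **Apply the same donor and α4β7 gates throughout.** Calculate one percentage per mouse, because events from the same animal are not independent replicates.

6. **Subtract the 5,000-cell mean from the 200,000-cell mean.** Calculate a 95% confidence interval from the per-mouse values, for example by Welch's method. This measures the contribution of transfer size in nodes only, so leave any blood or lymph percentages unadjusted.

7. **Put the comparison beside the cluster plots.** Readers need it to interpret the α4β7+ population, so give both transfer sizes, both means, and the difference with its interval.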